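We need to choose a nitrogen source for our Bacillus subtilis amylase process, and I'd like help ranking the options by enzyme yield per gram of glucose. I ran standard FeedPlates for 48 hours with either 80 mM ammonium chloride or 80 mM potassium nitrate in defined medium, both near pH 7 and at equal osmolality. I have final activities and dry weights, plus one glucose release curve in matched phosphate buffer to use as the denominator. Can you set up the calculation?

You need a separate denominator for each medium, because changing the nitrogen source also changed the carbon feed. Standard plates deliver about half as much measurable glucose at ammonium levels of roughly 20 mM or more, whereas potassium nitrate leaves delivery intact. Your shared curve would make the ammonium yield look about half its proper size and could reverse the ranking.

First, run both media without cells under your screening conditions. Take three unsampled wells per medium at intervals through 48 hours, assay glucose, and account for evaporation by weight.

Next, fit each linear region as mass = rate × time + burst. If a curve flattens before harvest, do not extend the line through that region.

Then divide total enzyme activity per well by that medium's delivered glucose minus any residual glucose.

Interpret a close result cautiously. Ammonia may convert some glucose into products that assays miss, and whether cells use them is unknown. Feed rate can itself affect yield, so confirm your choice with equal pumped feeds, or with the nearly ammonium-insensitive high-release silicone, calibrated in both media.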